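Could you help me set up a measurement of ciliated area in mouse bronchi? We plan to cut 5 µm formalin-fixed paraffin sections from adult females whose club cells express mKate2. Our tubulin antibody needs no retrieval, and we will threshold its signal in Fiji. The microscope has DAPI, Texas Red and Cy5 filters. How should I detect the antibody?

Your tissue carries its own label into processing. Harsh treatment often spares the small feature that a detector responds to. Vesicles broken with Tween-20, for instance, can still register in an assay for two surface proteins, probably because the fragments carry both.

Here the leftover would be glowing club cells, which Fiji would add to your ciliated area if they shared the antibody's channel.

Native mKate2 can stay fluorescent through formalin, paraffin and dewaxing, and Texas Red filters collect it along with Alexa Fluor 594. So try an Alexa Fluor 647 secondary, excited near 640 nm. First image DAPI-only sections from reporter-positive and reporter-negative mice at equal exposure, and confirm that the reporter gives almost no area above your Cy5 threshold.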